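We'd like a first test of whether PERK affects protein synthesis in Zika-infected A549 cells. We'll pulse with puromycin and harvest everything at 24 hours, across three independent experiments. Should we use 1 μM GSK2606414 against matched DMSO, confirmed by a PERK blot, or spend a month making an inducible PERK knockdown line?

Solvent effects on translation are the usual worry, but your matched DMSO control covers them.

The choice turns on whether one drug can stand for one pathway. It can't if it also changes a related pathway that influences the readout, because the two contributions then merge. In these infected cells, GSK2606414 partly lowers phosphorylation of the neighbouring sensor IRE1α at 48 and 72 hours, and dose adjustment doesn't separate that from PERK inhibition. Multiday experiments therefore need phosphorylated and total IRE1α blots at each harvest, as downstream markers fade.

That second effect has to appear before you measure, though. With your cells and dose, PERK is already blocked at 24 hours and IRE1α phosphorylation is unchanged. A later decline can't affect lysates you've already collected.

Use the inhibitor. Confirm that PERK's slower-migrating band disappears in your 24-hour lysates, and compare puromycin incorporation with the DMSO controls.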